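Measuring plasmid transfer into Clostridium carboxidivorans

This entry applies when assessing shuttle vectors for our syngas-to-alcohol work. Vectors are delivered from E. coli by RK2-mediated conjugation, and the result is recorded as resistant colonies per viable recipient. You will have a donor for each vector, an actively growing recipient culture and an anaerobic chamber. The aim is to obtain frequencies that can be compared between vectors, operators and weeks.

1. Prepare rich, antibiotic-free 1.5% agar ahead of time. Hold it inverted and unsealed at 37 °C for one to two days, then equilibrate it anaerobically. Fresh or briefly aired agar stays wet, which can make a good vector look poor.
2. Collect about 40 mL of each partner in early exponential growth. Transfer is rare, so small samples give erratic counts.
3. Wash the donor anaerobically and merge the pellets in approximately 100 µL. Dried agar can absorb this volume, probably pressing the cells together.
4. Spread, and incubate anaerobically at 37 °C for 12–20 hours. Let the mixture dry fully and never bag it, since trapped moisture undoes the preparation.
5. Recover in 2–3 mL, sample for recipient counts, and embed in selective 1.5% low-melting agarose at about 37 °C. New transconjugants may grow badly on surfaces.
6. Before ranking vectors, test equal cell numbers on fresh and dried agar at two volumes, in triplicate, and standardise the best treatment. These conditions are borrowed from limited experience with C. ljungdahlii and need checking in this species.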